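A sugar analyst naturally assumes that an hour in strong sulfuric acid prepares any cellulose powder for complete breakdown. Yet some coarse, clumped grades remain partly undissolved and give too little glucose, probably because acid moves slowly through their packing. Milling and longer swelling improve recovery.

A microbiologist may similarly trust a quick acid treatment to release bacterial proteins. With *Staphylococcus aureus*, it yields far fewer identifiable protein fragments than beating with beads, possibly because the wall is incompletely broken. In both cases, a procedure proven on accessible material understates what a tougher sample holds.

**Worked case.**

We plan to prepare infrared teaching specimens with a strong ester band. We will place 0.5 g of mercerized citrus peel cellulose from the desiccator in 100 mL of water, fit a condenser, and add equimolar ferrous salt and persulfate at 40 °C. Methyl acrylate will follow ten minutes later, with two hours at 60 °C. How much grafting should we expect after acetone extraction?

A solid goes from dry storage into reaction within minutes. Wherever reagents must work inside a material, their ability to enter limits the response, however good the chemistry. Initiator and monomer here take the place of the acid, and fiber whose pores have probably closed on drying takes that of the clump or cell wall. Grafting should be low and the ester band weak, which invites a mistaken diagnosis of oxygen inhibition.

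The size of the loss and its remedy are particular to this fiber, and rest on limited evidence. Expect only a few percent grafting as planned, against over 80% after reswelling. Grind and sieve the fiber if it is clumped, but do not rely on that alone. Stir it slowly in the 100 mL of water for 24 hours at room temperature, then proceed in that water, with monomer at 0.24 mol/L. Keep the iron equimolar, and leave air in the flask.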